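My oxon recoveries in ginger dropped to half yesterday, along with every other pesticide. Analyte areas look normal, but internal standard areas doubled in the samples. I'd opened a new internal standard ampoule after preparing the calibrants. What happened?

The internal standard solution in your samples is almost certainly about twice as concentrated as the one in your calibrants. Results are calculated from the ratio of analyte area to internal standard area, so doubling the denominator halves every recovery. Normal analyte areas indicate that the extraction worked and the oxons are fine.

Compare the two ampoule labels and certificates first, then your dilution record. The new ampoule may have a different concentration, or a dilution step may have been missed. If those agree, check whether the samples received twice the volume, through a pipette setting or a second addition. The old solution could also have degraded, although you would then expect its areas to have fallen over previous batches.

To confirm, dilute the old and new working solutions identically in the same blank ginger extract, free of internal standard, and inject each twice. A twofold difference puts the problem in the solutions, and a fresh dilution from the new ampoule will show whether it lies in the stock or your preparation. Equal areas point to the addition step.

You can probably save the batch. If the solutions differ, prepare fresh calibrants with the same internal standard solution used for the samples and rerun them with the stored extracts, checking that the larger peak isn't saturating the detector. If the dose was doubled, match that dose in the calibrants. Do this soon, as some oxons keep poorly. Recalculating with a measured, documented factor is reasonable if your quality system allows it, but re-extract if the dose is uncertain or the QC still fails.

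Hold yesterday's sample results until then, because any residues will also read half their true value. In future, use one internal standard solution for the whole batch and compare each new one with the old before switching.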